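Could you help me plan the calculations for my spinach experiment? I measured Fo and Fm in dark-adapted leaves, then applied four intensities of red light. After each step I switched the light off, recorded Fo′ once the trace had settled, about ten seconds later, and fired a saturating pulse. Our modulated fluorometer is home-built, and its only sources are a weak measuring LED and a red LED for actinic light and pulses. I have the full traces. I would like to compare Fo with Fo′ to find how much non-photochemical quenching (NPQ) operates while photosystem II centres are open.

Your comparison is the right one. It becomes misleading when a fluorometer's built-in far-red source raises the measuring-light intensity, which inflates Fo′ relative to Fo and hides quenching. Your instrument has no far-red source, and both values were read under the measuring beam alone. There is no far-red factor to calibrate, so go ahead with the ordinary calculation.

1. Extract Fo and Fm for each leaf. For each light step, average a short, settled stretch of trace to obtain Fo′, and take Fm′ from the pulse that follows. Do not derive Fo′ from Fm′, since that assumes that open and closed centres are quenched equally.

2. Subtract one constant photosystem I contribution from all four values. Its size depends on your detection band. If you cannot measure it, repeat the analysis with, say, 20%, 30% and 40% of Fo. Leaving it in would underestimate NPQ.

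3. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo from the subtracted values. The final factor accounts for photochemistry competing with quenching in open centres. Without it, the answer for a healthy leaf is at least fivefold too small.

4. Calculate NPQclosed = Fm/Fm′ − 1 for the same steps, so that you can compare the two states on one scale.

5. Inspect the traces for complete reopening, which can be slow in darkness. Centres that remain closed raise Fo′, so leave out any step where the signal was still falling or showed a transient rise after the light went off.

6. Plot both NPQ values against the preceding light intensity, keeping each leaf separate, and show the range produced by your photosystem I assumptions.

State the ten-second delay when you report the results, because some quenching can relax while the centres reopen. The traces you already have contain every reading this calculation needs.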